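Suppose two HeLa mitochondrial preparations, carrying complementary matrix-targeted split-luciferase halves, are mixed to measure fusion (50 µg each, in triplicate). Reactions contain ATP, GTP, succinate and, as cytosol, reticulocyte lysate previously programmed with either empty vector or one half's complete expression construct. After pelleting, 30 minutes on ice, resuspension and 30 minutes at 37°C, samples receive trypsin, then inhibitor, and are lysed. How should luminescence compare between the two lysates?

Your readout equates protease-protected luciferase with fusion, so consider how else the halves could meet inside a matrix. Lysate programmed with the complete construct contains that half with its targeting presequence attached. Reticulocyte lysate supplies chaperones, and ATP, succinate and 30 minutes at 37°C make this essentially a standard import reaction. The precursor can enter mitochondria carrying the complementary half and produce active luciferase without fusion. Trypsin removes only what remains outside, so a digestion control would look fine.

Would that be enough to matter? Halves leaking from broken mitochondria should contribute little, because they are dilute and have lost their presequences. Freshly translated precursor, however, is often imported at roughly several percent to tens of percent, and can reach every energised complementary mitochondrion, whereas only a fraction will fuse productively. Its signal could readily rival the fusion signal.

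I expect higher luminescence with the construct-programmed lysate, with the excess reflecting import rather than increased fusion. Confirm this by incubating that lysate with only the complementary preparation, where fusion cannot unite different halves. A construct lacking the presequence should return the signal to about the empty-vector level. An uncoupler won't distinguish the routes, because both import and inner-membrane fusion depend on membrane potential.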